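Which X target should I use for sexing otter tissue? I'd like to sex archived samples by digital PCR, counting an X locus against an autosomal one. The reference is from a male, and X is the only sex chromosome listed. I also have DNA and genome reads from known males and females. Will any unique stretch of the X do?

Check that females carry it first. Tree shrew TS_3.0 also lists no Y, yet a megabase-scale piece of its X is male-only, most likely misplaced Y. If your otter reference has such a piece, a target there would read zero in females.

Normalise each known animal's DNA depth to its autosomes, retain uncovered sites, and calculate female-to-male ratios in windows across possible targets. Start by treating values under about 0.3 as candidate Y, and confirm those by male-specific PCR. Y can score higher too, so build your assay where the local ratio is close to two.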